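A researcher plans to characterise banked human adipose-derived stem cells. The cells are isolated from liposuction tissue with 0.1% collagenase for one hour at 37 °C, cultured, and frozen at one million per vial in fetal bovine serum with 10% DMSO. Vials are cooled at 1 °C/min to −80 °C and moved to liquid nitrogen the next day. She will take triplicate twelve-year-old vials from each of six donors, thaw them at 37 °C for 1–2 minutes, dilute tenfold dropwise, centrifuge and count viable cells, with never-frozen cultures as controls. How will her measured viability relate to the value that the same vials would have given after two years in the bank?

Most cell loss in cryopreservation occurs during freezing and thawing, through ice formation, osmotic stress and DMSO exposure. These steps would be the same whether a vial was opened after two years or twelve, as would the donor and isolation procedure.

The question is therefore whether ten extra years of storage add damage. In liquid nitrogen at −196 °C, the cells are far below the glass transition, at roughly −130 °C, so metabolism, diffusion and ice recrystallisation have effectively stopped. Background radiation continues, but a decade contributes only tens of milligray at most, far too little to affect a viability count. Repeated warming above the glass transition could cause losses, but nothing here suggests that happened.

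Her thawed cells will probably be somewhat less viable than the never-frozen controls, reflecting the one-time cost of freezing and thawing. Her twelve-year viability should be essentially the same as the two-year value, within ordinary vial-to-vial and counting variation.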